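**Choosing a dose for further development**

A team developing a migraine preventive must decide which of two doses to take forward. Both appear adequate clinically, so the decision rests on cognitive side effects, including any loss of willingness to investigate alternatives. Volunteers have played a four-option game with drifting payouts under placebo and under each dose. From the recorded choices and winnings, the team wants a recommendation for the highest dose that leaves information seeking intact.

A quick analysis could clear a dose that suppresses exploration. If the drug also loosens repetition extending over several trials, a previous-choice model can let the two effects cancel.

Before recommending anything, fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], where μ is Kalman-estimated reward. Start H at zero each session, and after every choice move it a fraction α toward one for the selected option and zero for the rest. Provisionally, let U count distinct alternatives tried since i, cross-validating against Kalman uncertainty. Estimate dose shifts on β, φ, ρ and α, then judge each dose by φ's shift and its interval.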